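Dear student,

Read an ion-conductance scan hastily and you may think a membrane much thicker than it is. The instrument senses height with a hovering pipette, which drops closer to strongly charged surfaces. A highly charged support thus looks too low, and a weakly charged layer on it too tall.

Land cover scores mislead too. They blend how much vegetation is present with how well different maps agree about it. A plant recorded where maps conflict can appear to avoid forest, grassland and farmland alike. In both cases, the things compared differ in an unnoticed ingredient of the number.

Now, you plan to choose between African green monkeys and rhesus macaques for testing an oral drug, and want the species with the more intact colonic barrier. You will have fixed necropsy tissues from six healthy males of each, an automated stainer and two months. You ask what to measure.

The customary stains, lipopolysaccharide (LPS) and myeloperoxidase in the lamina propria, also have extra ingredients. Retention and resident cells enter them as charge enters height and agreement enters cover. Healthy green monkeys happen to show more of both than healthy rhesus, rivalling some chronically SIV-infected rhesus, although their epithelium is intact and little LPS appears in peripheral nodes. You would reject them for a defect they lack.

The pipette's gap can be modelled, but you have no dependable correction factor. Keep those stains only as each species' reference for later change. Base your choice on claudin-3, tracing three or four stitched stretches at 100× for percentage damaged length, and on LPS and E. coli in axillary nodes. If both species have continuous epithelium and clean nodes, count both as suitable.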